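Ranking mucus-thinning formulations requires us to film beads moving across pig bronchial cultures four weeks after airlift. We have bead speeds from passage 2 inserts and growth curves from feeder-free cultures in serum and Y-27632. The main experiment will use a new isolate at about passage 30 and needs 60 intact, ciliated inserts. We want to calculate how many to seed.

An insert yields a bead speed only after it becomes confluent, stays intact and differentiates. Call the successive conditional probabilities c, s and d. Seeding N inserts gives N × c × s × d usable cultures on average, so

N = 60 / (c × s × d).

Borrowing these probabilities from passage 2 is tempting, but s depends on culture history. Prolonged expansion at ambient oxygen leaves growth and c looking normal, while nearly all layers detach within about two weeks, regardless of differentiation oxygen. As s approaches zero, no practical N suffices.

The first task is therefore to raise s. Expand at 2% O₂ from isolation, with 10 µM Y-27632, and retain the inhibitor after airlift to limit gaps. Next, d requires cilia, which hypoxia can suppress, so differentiate at ambient oxygen. Expect d to remain below its early-passage value.

Existing evidence is too sparse to supply these probabilities. Run a four-week pilot under this schedule with the intended donor and passage, divide 60 by the usable fraction, and add spares.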